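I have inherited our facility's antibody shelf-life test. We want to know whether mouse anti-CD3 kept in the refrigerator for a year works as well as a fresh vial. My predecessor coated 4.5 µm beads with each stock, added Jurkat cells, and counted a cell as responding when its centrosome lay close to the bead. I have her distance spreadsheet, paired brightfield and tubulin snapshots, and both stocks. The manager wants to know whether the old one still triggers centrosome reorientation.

Before comparing columns, I should ask what else puts a bead beside a centrosome. Jurkat cells can efficiently take up anti-CD3 beads, and a bead in the cytoplasm may be near the centrosome just because space is limited. This spreadsheet could be comparing how well the stocks promote uptake. Her snapshots cannot settle that, and isotype beads would not help, since they may be taken up less.

Could I just drop cells with internal beads? If there are many, I would be judging each stock on a different leftover subset. With this cell line, I should rebuild the test on flat glass.

I will coat chambers for one hour at 37°C with anti-mouse IgG at 25 µg/ml. Cells will get old or fresh anti-CD3 at 1 µg/ml for 20 minutes on ice, then 15 minutes in the chambers at 37°C, then warm 4% paraformaldehyde. I need phalloidin and a rabbit tubulin antibody, because an anti-mouse secondary would detect the very stocks I am testing.

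At the microscope, I will pick fields at random, collect stacks with roughly 0.2 µm spacing, and score everything in them until I have at least 70 cells per condition. My positive call requires the centrosome to be central and against the glass in xz and yz alike. Cells stuck to a non-activating coating will supply my baseline and any cutoff. One stock might flatten cells more, so I will also divide centrosome height by cell height.

I know of no measured uptake frequency for Jurkat cells, so I cannot say how biased her numbers are, if at all. I can repeat one bead preparation and add fluorescent anti-mouse IgG after fixing but before permeabilizing. Enclosed beads will stay unlabeled, and I can count them. Until then, I will file her results as centrosome–bead proximity, with engulfment noted as a possible explanation.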